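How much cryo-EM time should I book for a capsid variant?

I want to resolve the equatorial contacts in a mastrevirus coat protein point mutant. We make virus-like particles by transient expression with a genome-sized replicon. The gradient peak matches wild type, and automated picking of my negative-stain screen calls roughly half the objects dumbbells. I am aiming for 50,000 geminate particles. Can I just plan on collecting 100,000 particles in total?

Your picker's dumbbell rate is the wrong number to budget from. With genome-sized DNA, it can include doubles, which are two neighbouring isometric shells with no fused equator. Even wild-type protein makes some, and an interface mutant can make them abundantly while making no geminates. They run at about the same density, so you could collect for days and never image the contacts you want.

Rescore a random set by hand, blinded and mixed with identically prepared wild type. Call a dumbbell geminate only if its halves meet along a straight, edge-to-edge line. Two touching circles count as a double. Set unclear ones aside, and check them through 2D averages against a known geminate structure.

Now calculate f = geminates/(geminates + doubles + singles). You need roughly 50,000/f particles, plus an allowance for processing losses. This counting is not a validated predictor of yield in ice, so confirm it with a short screening session.

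If you find no geminates in n particles, f is below about 3/n at 95% confidence, and I would postpone the booking.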